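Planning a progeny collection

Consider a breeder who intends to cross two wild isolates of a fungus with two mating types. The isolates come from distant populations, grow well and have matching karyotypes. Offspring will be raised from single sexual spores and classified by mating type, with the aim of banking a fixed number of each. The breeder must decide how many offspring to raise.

Meiosis distributes the two mating-type alleles equally, but the offspring that can be recovered need not be equally divided. The Trichoderma reesei cross of mutagenized RutC30 with A2 gives about three MAT1-1 progeny for each MAT1-2, however completely the germlings are collected. An incompatibility between lineages is one unproven explanation. Divergent parents therefore warrant a pilot even when their karyotypes match, as do mutagenized or rearranged ones.

Collect all germinating spores from a few plates and type about 100, together with the parents. Use PCR or female-fertile testers of both types. Do not select for performance first, because the frequency in a chosen subgroup need not match that in the population.

Next, calculate a 95% binomial interval for the less common type. Where it excludes one half, adopt the observed fraction. Where it includes one half, adopt its lower bound, since a modest imbalance could have escaped detection.

Calling the adopted fraction p, the breeder should raise enough viable offspring, N, for Np − 1.645√[Np(1 − p)] to reach the number required.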